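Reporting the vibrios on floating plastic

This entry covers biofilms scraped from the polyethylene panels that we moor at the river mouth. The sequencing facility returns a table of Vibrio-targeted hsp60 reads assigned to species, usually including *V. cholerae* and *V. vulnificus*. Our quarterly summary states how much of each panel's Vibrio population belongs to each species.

1. Flag those two species as probably overstated, about twofold when near a fifth of reads. Their second chromosomal hsp60 copy and primer affinity may both contribute.
2. Run counted-cell mixtures of the main species, even and uneven, from extraction onward, because that factor is tentative and depends on the protocol.
3. Calculate e = read share / cell share from the even mixture, since copy number alone cannot predict recovery.
4. Divide panel read shares by e and renormalize, so that they estimate cells.
5. Verify recovery of the uneven mixtures before reporting, because replicates repeat the same bias.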